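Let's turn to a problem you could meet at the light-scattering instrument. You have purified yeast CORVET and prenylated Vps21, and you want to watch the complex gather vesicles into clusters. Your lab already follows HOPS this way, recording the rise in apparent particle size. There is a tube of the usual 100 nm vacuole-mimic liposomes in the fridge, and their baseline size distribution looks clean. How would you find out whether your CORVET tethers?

Grab that tube, and you may record a flat trace and pronounce a healthy complex dead. Vacuole mimics usually carry 1–2 mol% PI3P. HOPS tolerates many compositions, but CORVET needs around 10 mol% to tether efficiently, and changing the detector won't change that.

So make new vesicles, trading PC for PI3P. Write this down in mole percent: long-chain PI3P 10, PC 37.6, PE 18, PS 4.4, PA 2, soy PI 18, ergosterol 8, diacylglycerol 1 and fluorescent PE 1. The PC, PE, PS and PA must be dilinoleoyl. Pick a dye your laser won't excite.

Could you get away with just PC, PE and plenty of PI3P? No, something else in that mixture matters, although we don't know what. Palmitoyl-oleoyl chains won't do either, probably because they pack too tightly.

Now load Vps21 with GTP, add CORVET, and compare particle sizes against buffer-only and Rab-free samples. The figure of ten rests on limited evidence, so check 1, 5 and 10 mol% on your own instrument.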